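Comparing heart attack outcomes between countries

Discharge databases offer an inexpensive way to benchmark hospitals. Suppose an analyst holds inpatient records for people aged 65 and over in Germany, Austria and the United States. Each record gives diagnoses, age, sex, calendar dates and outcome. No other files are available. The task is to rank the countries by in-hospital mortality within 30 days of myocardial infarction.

Begin by finding out how each country bills a death before formal admission. Where it counts as an outpatient visit, it vanishes from discharge data, and countries that record it are penalized. The effect can be substantial because about one hospital infarction death in four occurs on the arrival day. An unusually low share on that day is a warning.

If recording differs, exclude same-day stays in all three countries:

Aligned mortality = (D − D0)/(N − N0).

Here N counts cases, D their deaths, N0 all same-day stays including survivors, and D0 the deaths among those stays. Identify them by matching admission and discharge dates, because length-of-stay fields may round zero up to one.

Standardize by age and sex, hold transfer rules constant, and publish ratios from both this formula and D/N. Repeat within ST-elevation infarction.

Exclusion understates mortality, discards information about early care, and misses brief overnight stays. Its support is limited to Germany and the United States, so inspect Austria's rules and day-zero share closely. Even an aligned ranking does not establish quality of care.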